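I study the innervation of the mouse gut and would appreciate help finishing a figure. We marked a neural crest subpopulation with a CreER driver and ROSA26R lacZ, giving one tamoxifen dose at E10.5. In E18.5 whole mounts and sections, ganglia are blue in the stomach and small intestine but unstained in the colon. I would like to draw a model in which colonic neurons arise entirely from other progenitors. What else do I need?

That drawing would turn a failure to see descendants into a claim that none exist. Colonic neurons would also be unstained if their precursors escaped recombination or if they did not express the reporter.

Begin with the driver. Confirm Cre activity in the progenitors, remove any residual neomycin cassette, and compare doses at E8.5, E9.5 and E10.5. Each marks cells about 12 to 48 hours afterward, so yours may have come too late.

If the colon stays blank, make a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Compare identical gut segments at E18.5 after identical dosing, retaining ROSA26R to see the progenitors that Tau misses. Colonic neurons labeled only by Tau suggest a ROSA26R false negative. Check them against uninjected controls and Cre in situ hybridization.

The reporters may well agree. ROSA26R labels most adult forebrain neurons given a suitable driver, and the unexplained gaps are qualitative observations from Fgf8-CreER and Fgf17-CreER forebrain lineages. Findings differ between labs, so let your comparison decide for gut. Caption any remaining blank "no contribution detected," and specify driver, timing and reporters.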